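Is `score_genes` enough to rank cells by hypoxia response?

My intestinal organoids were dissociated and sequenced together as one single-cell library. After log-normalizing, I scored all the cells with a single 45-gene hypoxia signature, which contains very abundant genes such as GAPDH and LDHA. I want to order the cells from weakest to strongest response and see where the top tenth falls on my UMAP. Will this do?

It will. Abundant markers can get poorly matched controls from Scanpy's expression bins, which adds an offset to a signature. That matters when several signatures compete to label related states, and there you would use Adjusted Neighborhood Scoring. You have one signature, scored once across all cells, and a shift shared by every cell leaves their order unchanged. Sort by your existing score and highlight cells above the 90th percentile. Just read the ranking as relative, since a high score alone does not prove that a cell is hypoxic.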